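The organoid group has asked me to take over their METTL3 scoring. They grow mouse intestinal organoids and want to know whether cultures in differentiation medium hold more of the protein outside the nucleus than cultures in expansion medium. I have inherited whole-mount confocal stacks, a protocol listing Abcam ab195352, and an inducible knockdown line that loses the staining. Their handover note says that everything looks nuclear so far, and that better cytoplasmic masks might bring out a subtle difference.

Would better masks help? Only if the cytoplasmic protein had been labeled, and with ab195352 most of it probably wasn't. That antibody picks up both pools on a western, yet in immunofluorescence it is essentially a nuclear stain. The knockdown line can't warn anyone about protein that never lit up. I would expect "everything looks nuclear" whether or not their idea is right.

So the main job is new staining with Proteintech 15073-1-AP, which can see the cytoplasmic pool. Whole mounts can be hazy, so I'll try several dilutions with and without knockdown and choose the one with the clearest difference in both compartments.

Next I want proof that I could see a positive. I'll treat breast cancer cells for 24 hours with aspirin at 5 mM and nicotinamide at 3 mM, then fix them as I do the organoids.

That won't validate mouse organoids, though, and what is known about these antibodies comes from just one lab. I'll harvest matching wells from each condition, prepare whole-cell, nuclear and cytoplasmic lysates, and blot for METTL3, histone H3 and tubulin. If transduction is practical, I'll also add knockdown-resistant tagged METTL3 to depleted organoids and see whether the tag and the new antibody track each other.

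Only after the positive control works will I return to the masks. For each cell I'll take nuclear mean minus nuclear background, divide by cytoplasmic mean minus cytoplasmic background, and keep both terms in the report.

I am looking for the same direction of change in images and fractions, without expecting equal ratios. Flat cytoplasmic staining beside a rising, clean cytoplasmic fraction would make me distrust the stain. So would fading nuclei with no cytoplasmic gain and constant total protein.

Could antigen retrieval save the old antibody? That hasn't been established. If we can't buy another, I'll use it to blot fractions.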